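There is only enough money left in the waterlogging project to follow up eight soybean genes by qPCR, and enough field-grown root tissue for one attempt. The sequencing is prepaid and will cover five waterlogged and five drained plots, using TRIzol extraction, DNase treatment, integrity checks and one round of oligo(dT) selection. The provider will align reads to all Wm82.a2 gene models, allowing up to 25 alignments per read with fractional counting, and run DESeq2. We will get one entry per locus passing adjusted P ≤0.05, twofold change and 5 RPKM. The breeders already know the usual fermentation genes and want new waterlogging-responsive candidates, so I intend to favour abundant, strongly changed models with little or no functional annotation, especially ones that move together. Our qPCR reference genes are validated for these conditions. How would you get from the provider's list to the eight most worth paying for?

Abundant, poorly annotated models that move together could be a new pathway, but that is also how leftover ribosomal RNA would look. Root RNA is overwhelmingly ribosomal, and one round of oligo(dT) leaves some behind, along with some organellar RNA. A complete set of gene models can include spurious ones lying over ribosomal repeats or organellar insertions, and these tend to lack annotation because they encode no real protein. With up to 25 alignments counted fractionally, one pool of such reads can feed many loci, which then appear as separate genes in near-perfect agreement.

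Random differences in carryover should mostly fail the significance test with five plots per treatment. The danger is that waterlogging can change the amount of polyadenylated message relative to ribosomal RNA, shifting carryover consistently in one group. DESeq2 normalises to the bulk of genes, so it would not remove that shift, and these models could easily pass all three filters. DNase deals with genomic DNA and the integrity checks with degradation, but neither addresses intact ribosomal RNA. Good reference genes cannot rescue a false target either.

I cannot tell how many such entries you will get, but I am fairly sure your ranking would favour any that are there. You could spend all eight assays on one ribosomal sequence. Soybean's duplicated genes pose a milder version of the problem, since a responsive copy can lend reads to its silent partner.

So I would screen the sequences before ranking, which costs only computer time. Search each shortlisted transcript against soybean ribosomal DNA, both organellar genomes and a repeat library, and drop those with substantial matches. Then search the remainder against the nuclear genome and one another, treating near-identical models as one candidate and keeping it only if uniquely mapped reads support the change. Ask the provider now for the alignment files or unique counts, as the list alone will not show this.

From what remains, set aside the known fermentation genes and take the eight distinct, well-expressed candidates with the largest changes that hold across plots, placing primers in their unique sequence. Give no extra credit for moving together.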